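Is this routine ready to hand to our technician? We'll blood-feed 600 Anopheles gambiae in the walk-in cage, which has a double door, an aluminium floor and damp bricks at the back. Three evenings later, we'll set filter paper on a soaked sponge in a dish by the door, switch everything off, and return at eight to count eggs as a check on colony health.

One step asks the animals to cross a large space and locate a small object against a potentially misleading background. A count obtained that way falls whenever the search fails, however healthy the searchers are. Your females must pass over aluminium, which probably looks like water to them, and in darkness they often lay on it. A sparse dish could then get a sound colony labelled as feeding or mating poorly.

Make two changes before handing it over. Bring the dish and bricks together, ideally within reach of the door, and leave a dim lamp pointing at the dish all night while the room lights go off normally. Use just enough light to make it stand out, confirm that the lamp stays powered, and add a morning inspection for floor eggs.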